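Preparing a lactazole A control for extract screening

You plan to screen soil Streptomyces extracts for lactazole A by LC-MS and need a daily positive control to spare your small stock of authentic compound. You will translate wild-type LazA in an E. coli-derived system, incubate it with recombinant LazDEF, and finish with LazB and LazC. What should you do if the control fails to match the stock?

Check the doubly charged ion. Lactazole A appears at m/z 701.20. A peak at 710.20 points to Ser10-lactazole, which lacks one dehydration and is the expected outcome of this two-step preparation.

Do not try to rescue it by giving the dehydratase a head start over LazC. That mainly yields Dha4-lactazole, at 692.20, with one dehydration too many. Installing azoles first is the order in thiomuracin and goadsporin biosynthesis, but imposing it on wild-type LazA gives the wrong control.

To correct the fault, let all five enzymes act from the outset. Prepare 2 µM each of LazB, LazC and LazF, 1 µM each of LazD, LazE and Streptomyces glutamyl-tRNA synthetase, 10 µM Streptomyces tRNA-Glu, 10 mM MgCl2, 1 mM DTT and 5 mM ATP in 50 mM Tris, pH 8.0. Add 12.5 µL to 2.5 µL of fresh translation product and leave for about 16 hours at 25 °C. Expect under 1% wrongly dehydrated material.

Start screening once the control matches your stock in retention time and MS/MS, with negligible signal at 692.20 and 710.20.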